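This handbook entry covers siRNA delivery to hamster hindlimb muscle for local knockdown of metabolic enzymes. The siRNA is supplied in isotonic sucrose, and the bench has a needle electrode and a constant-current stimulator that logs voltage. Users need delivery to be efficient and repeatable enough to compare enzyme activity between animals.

1. Measure conductance (current divided by voltage) before injecting, to provide a reference.
2. Ready the electrodes and stimulator, allowing double the reference voltage, because sucrose lowers conductance and thereby strengthens the field.
3. Pulse the moment the injection ends. Soaking wastes the advantage: mouse muscle regains about two fifths of the lost conductance within a minute and all of it within five.
4. Confirm that conductance fell, since otherwise you should assume no gain.
5. When setting up, compare conductance and knockdown after zero, one and five minutes in separate muscles, because hamsters may differ.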